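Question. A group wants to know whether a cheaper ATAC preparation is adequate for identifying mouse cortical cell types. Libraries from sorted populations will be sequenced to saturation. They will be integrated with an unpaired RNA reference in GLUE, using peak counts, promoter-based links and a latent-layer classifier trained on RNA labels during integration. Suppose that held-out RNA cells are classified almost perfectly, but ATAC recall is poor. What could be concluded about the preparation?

Model answer. Too little sequencing would be most people's first thought, but saturated libraries have little more to give.

The difficulty is that one kind of data is being graded with a tool partly optimised for another. Success on the data that supplied the labels does not certify such a tool elsewhere. Indeed, fitting those labels probably draws the shared representation towards differences that the other data express weakly.

The RNA score therefore looks like a positive control without testing alignment at all. Adding an RNA classifier to GLUE tends to lower ATAC accuracy even for types present in both datasets. The preparation is likely to look worse than it is, and the group might discard an adequate, cheaper method.

No verdict is justified until the analysis is repeated without supervision, which should have been the default. Set the classifier's loss weight to zero, keep the counts, and transfer labels from the 30 nearest RNA cells. Apply that same readout to the supervised embedding, use the same seeds, and calculate mean per-type recall against the sorted identities. Adequate recall at zero weight would clear the preparation. If recall stays poor, check for unmatched types and unequal type proportions before blaming the libraries.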